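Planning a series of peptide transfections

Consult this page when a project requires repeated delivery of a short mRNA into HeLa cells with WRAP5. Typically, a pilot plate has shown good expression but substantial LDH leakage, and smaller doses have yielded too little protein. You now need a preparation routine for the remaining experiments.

1. Mix the whole supply in advance at 3 nmol of WRAP5 per microgram of mRNA, because making it anew each day can expose cells to harsher particles.
2. Date it, keep it at 4 °C, and use it between days 30 and 90. Time spent assembled is part of the formulation and can reduce leakage while sparing useful expression.
3. Qualify it against newly mixed particles, sharing one plate and one blot, because the size of the gain is poorly known. Proceed when LDH is lower and protein output meets your needs.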